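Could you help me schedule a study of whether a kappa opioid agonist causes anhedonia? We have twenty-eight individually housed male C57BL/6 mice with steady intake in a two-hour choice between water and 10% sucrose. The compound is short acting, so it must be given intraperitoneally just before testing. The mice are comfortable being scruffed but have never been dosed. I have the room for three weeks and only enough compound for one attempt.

The usual plan is to follow handling practice directly with the drug, but that leaves the injection itself unfamiliar. Even saline can then add roughly half a milliliter of water drinking, lowering preference while sucrose intake holds. Spend about two weeks preparing.

1. Run four sessions without injections. Record each fluid separately and subtract drip measured in an empty cage.
2. Inject vehicle immediately before a session every day, weekends included, until the drug day. On an alternate-day schedule, the extra drinking can return with each injection.
3. Save your compound until water intake on injected days has settled. I would require three sessions running with water and preference in their original ranges. Steady sucrose or total intake does not show readiness.
4. Take those sessions as baseline, then test agonist and vehicle groups together.
5. Examine both volumes before calculating 100 × sucrose / (sucrose + water). Extra water alone does not establish anhedonia.

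The supporting evidence is narrow and my cutoff is unvalidated, so extend the schedule if your water readings stay high.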